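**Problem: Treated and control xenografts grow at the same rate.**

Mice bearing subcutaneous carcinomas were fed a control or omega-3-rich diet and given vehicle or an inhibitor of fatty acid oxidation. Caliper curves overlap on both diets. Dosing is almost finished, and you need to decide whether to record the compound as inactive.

The pairing of an omega-3-rich diet with a lipid-metabolism inhibitor matters here. Cancer cells can be depleted while fluid, necrosis and possibly stroma maintain the bulk. Calipers miss that loss, and weight probably does too. The size of this bias is not established, so measure viable cancer burden before deciding.

1. Designate burden as the primary endpoint now, and harvest all arms after equal treatment time.
2. Weigh each tumor, bisect it, drain it consistently and reweigh it.
3. Cut complete paraffin cross-sections at three or more evenly spaced levels. Stain for pan-keratin, vimentin and nuclei, with adjacent H&E.
4. Scan entire sections, including torn ones. Choosing well-preserved fields can discard the response.
5. Working blind with fixed thresholds, score keratin-positive cells with intact nuclei outside necrosis, excluding skin. Check against manual annotations in every arm.
6. Divide their area by total tissue area, including necrosis and stroma but omitting tears and cavities. Multiply by drained weight.

Compare drug with vehicle within each diet, and test the diet-by-drug interaction on log burden. Report size and weight as secondary outcomes.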